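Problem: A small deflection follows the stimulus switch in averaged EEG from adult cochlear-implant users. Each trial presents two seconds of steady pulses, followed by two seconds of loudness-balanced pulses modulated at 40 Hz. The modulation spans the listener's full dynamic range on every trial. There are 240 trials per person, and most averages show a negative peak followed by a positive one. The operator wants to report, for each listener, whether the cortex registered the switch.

Every trial uses full modulation depth, where the cortical change response is usually detectable. Go ahead and score it in the ordinary way.

Trouble arises when this response is followed through shallower depths to find a threshold. It usually disappears while modulation is still encoded, so a growth-curve fit gives inflated or indeterminate values. That job calls for the 40-Hz steady-state response, confirmed as neural by its phase delay. Here there are no shallow depths and no threshold to estimate.

Remove the pulse artifacts, filter for slow cortical activity, reject noisy trials and average relative to the switch. Measure the negative peak near 100 ms and the positive peak near 200 ms in windows chosen beforehand. Compare their difference with the residual noise using your normal criterion, and check that the waveform repeats in random halves of the trials.

Report a reproducible response as evidence that the cortex registered a change, which could be just the first dip in current. Treat a missing response as inconclusive.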